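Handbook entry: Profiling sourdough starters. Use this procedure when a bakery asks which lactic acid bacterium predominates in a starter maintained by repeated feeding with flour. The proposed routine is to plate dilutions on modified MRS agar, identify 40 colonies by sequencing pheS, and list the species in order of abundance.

A starter can hold several species, so this routine asks colonies to represent a mixture. For chicken gut Campylobacter, dozens of picks often miss abundant types present on the plate. Unequal growth efficiency or PCR bias may contribute to that disagreement with direct sequencing. Whether your starters show a comparable gap needs checking.

1. Deep-sequence pheS directly from about five starters, to estimate composition without culture.

2. Plate the same starters and identify 40 picks each. Then harvest and deep-sequence all the growth, to reveal species that grew but went unpicked.

3. Remove chimeras, sequences with stop codons and variants with ten or fewer reads overall. Equalise depth to keep the comparison fair.

4. Calculate (1 − p)^40 for each abundant species, using its direct-read frequency p. This is its chance of being missed at random, about 0.01% at a frequency of 20%. Excess misses rule out picks for judging composition.

Until picks are shown to agree, give the bakery a ranking based on direct reads.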